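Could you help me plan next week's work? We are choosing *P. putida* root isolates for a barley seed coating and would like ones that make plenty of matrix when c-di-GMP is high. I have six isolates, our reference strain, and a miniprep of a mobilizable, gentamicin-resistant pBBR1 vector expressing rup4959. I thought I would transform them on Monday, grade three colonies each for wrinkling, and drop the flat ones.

Put that miniprep into an *E. coli* donor, verify it, and move it into your isolates by triparental mating. Electroporation has been reported to rearrange this kind of rup4959 plasmid, while conjugation left it intact. A damaged copy may still give resistance and a PCR band, so you could discard a good isolate whose c-di-GMP never rose.

1. Grow the isolates overnight at 30°C, and the donor and an *E. coli* pRK600 helper at 37°C, with their appropriate antibiotics. Include reference-strain and empty-vector matings.
2. Combine about 0.75 mL of each partner, pellet, rinse, and resuspend in 50 µL LB.
3. Incubate overnight at 30°C on a 0.45 µm filter on nonselective LB agar.
4. Wash the cells into 10 mL M9 buffer. Plate dilutions on LB with 100 µg/mL nitrofurantoin and 50–100 µg/mL gentamicin. Chloramphenicol is unsuitable for counterselection because pRK600 confers resistance. Confirm that no parent grows alone, especially as wild isolates vary in resistance.
5. Streak at least 50 exconjugants per isolate on selective LB and examine them under a stereomicroscope after 48 hours at 30°C. Record the proportions and keep every type, since three colonies could hide a split.

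Before dropping a flat isolate, recover its plasmid and compare it with the original by digestion or complete sequencing. Grow the isolate without gentamicin, identify sensitive colonies, and confirm curing by extraction. Then repeat the mating and grade another 50. If all now wrinkle, suspect the first plasmid. Continued smoothness points to the isolate itself, although blaming a particular gene would require complementation.

The warning rests on one laboratory's qualitative observation, so I cannot give you a damage rate. Mating is cheap, and the plasmid checks will show what happens in your isolates.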